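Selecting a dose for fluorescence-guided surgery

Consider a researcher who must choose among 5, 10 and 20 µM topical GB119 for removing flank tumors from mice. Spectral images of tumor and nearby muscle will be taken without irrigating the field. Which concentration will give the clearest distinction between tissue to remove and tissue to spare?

The ranking of doses depends on what is counted as signal. A higher dose puts more intact probe on every surface, and a single Cy5 spectrum pools its residual glow with activation. The two may be separable, because GB119 activated on tumor has a shifted emission spectrum. The shift has only one illustration behind it and has not been quantified, so its usefulness must be tested locally.

First record untreated tissue and the stage. Using 10 µM probe, obtain an intact spectrum from a tube and newly dosed skin, and an activated spectrum from tumor at roughly 30 minutes. Correct both for autofluorescence. Fit all four components at every dose and calculate:

Contrast = activated signal on tumor ÷ activated signal on muscle.

Pair each dose with a tumor site also receiving a 100-fold excess of the cathepsin inhibitor GB111-NH2. Keep all compared sites unwashed, since washing costs live flank tumors about half their activated signal.

Repeat the calculation without the intact component, and settle for one spectrum with baseline subtraction if the values scarcely move. Otherwise, rank doses by the four-component fit. Choose the lowest dose that gives clear contrast and inhibitor-sensitive signal.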